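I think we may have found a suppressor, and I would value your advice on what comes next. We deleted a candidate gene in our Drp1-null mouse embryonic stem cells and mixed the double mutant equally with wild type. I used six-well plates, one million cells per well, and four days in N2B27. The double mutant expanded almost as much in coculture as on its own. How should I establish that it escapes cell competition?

First find out whether it survives at a fifth of that density, with the Drp1 single mutant tested in parallel. At around 100,000 cells/cm², even an ordinary loser can appear to escape.

The reason is that hunger helps these cells. Amino acid shortage sustains ATF4, the stress response effector on which they depend. Winners seem to defeat them by increasing their L-proline intake and thereby lowering ATF4. Once a culture has consumed the available proline, competition can stall regardless of genotype.

**Establish the assay with the single mutant.** Seed about 190,000 cells per well, split equally in cocultures, and bracket this with 95,000 and 380,000. Monocultures receive the same totals. Exchange a constant volume of N2B27 daily, with proline at about 0.2 mM. Raising it by 0.5 mM would confuse matters by causing apoptosis in monocultures.

**Score both day three and day four.** Earlier counts precede most competition. With F defined as final cells divided by seeded cells, elimination is 1 − (mutant F in coculture / mutant F in monoculture). Select the density where the single mutant loses most heavily while monocultures look healthy. A weak result calls for fewer cells, until sparseness itself impairs growth.

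**Validate that condition.** Wild-type neighbours should lower the single mutant's otherwise high ATF4 by day three. Two days without proline, starting on day one, should reverse both this drop and the deaths while allowing differentiation. Returning half the standard proline should restart elimination. Use 20 nM halofuginone as a second rescue, since lower doses may do nothing.

**Then test the double mutant.** You have evidence of suppression if it persists where its parent is removed.

Protection at high density is thinly documented and has not appeared consistently elsewhere, so include million-cell wells to see for yourself. Measure their residual proline and ask whether restoring it revives killing, as losers might instead be supporting one another. This plan should not be assumed to fit supercompetition, and it does not fit mechanical competition.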